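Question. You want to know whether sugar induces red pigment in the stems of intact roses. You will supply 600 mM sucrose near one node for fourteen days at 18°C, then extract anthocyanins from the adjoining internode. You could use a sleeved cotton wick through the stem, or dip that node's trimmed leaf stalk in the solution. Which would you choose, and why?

Model answer. One option sends a concentrated liquid across a large fibrous surface for days. Wherever water can escape from such a surface, dissolved material may be stranded along the way. Sucrose stranded on cotton never reaches the internode, so pale stems could be misread as evidence that sugar does not induce pigment.

In rose, sugar at 300 mM or more crystallizes along wicks despite protection from drying, with evaporation the probable cause. Diluting the feed would weaken the test, so I would keep 600 mM (205 g/L) and use the leaf stalk, or rachis. I would remove all but the two leaflets nearest the stem and immediately immerse the fresh cut in a 1.5 mL tube, refilling as needed. On day seven I would cut off another 0.5 cm and reimmerse it at once.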